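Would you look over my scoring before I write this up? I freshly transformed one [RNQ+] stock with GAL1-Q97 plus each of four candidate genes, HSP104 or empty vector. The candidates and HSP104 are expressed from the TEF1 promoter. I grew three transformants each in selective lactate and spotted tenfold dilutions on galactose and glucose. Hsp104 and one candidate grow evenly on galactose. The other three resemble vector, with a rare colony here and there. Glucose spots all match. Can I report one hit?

Yes, your reading is sound. Spotting straight from lactate can hide suppressors when they share galactose induction with Q97, because aggregation gets ahead of them. In that arrangement, even Hsp104 may give scattered colonies, and an overnight galactose preculture helps reveal rescue. Your TEF1 constructs are constitutive, so their products were being made before Q97 appeared. The even Hsp104 growth confirms that the assay works, and you need no extra induction step.

Score the plates as usual. Use glucose to confirm loading, record the last dilution with even growth on galactose, and compare each transformant with vector on the same plate. Rare colonies that are equally frequent with vector can be treated as background. Report the other three genes as showing no detectable suppression under these conditions.

Confirm your hit by retransformation and check that it still makes Q97. If you want to discuss mechanism, compare Rnq1 in supernatant and pellet, since growth alone cannot distinguish seed loss from protection of cells that retain the prion.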